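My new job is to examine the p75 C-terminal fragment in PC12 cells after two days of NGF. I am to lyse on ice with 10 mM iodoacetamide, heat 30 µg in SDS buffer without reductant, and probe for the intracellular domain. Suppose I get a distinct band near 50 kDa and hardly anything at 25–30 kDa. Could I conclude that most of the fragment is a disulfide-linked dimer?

That argument rests on a missing band, in a sample deliberately spared full dissociation. A species can be missing from its position because it is scarce, or because it is caught in something bigger that the preparation failed to break up. Looking only at the expected positions won't distinguish the two.

Here the spared step is reduction, and the missing species is monomer. Reductant-free p75 fragment can give little monomer and a heavy smear, probably because it is trapped in aggregates. Iodoacetamide doesn't rule that out. I could end up calling the dimer dominant when much of the monomer had simply run elsewhere.

Fortunately, the transmembrane Cys257 link tolerates enough β-mercaptoethanol to clear the smear. The working amount is 1%, against 5% in ordinary reducing buffer, though it hasn't been widely tested. I'll split one lysate among 0%, 1% and 5%, with blank lanes between. If monomer was hidden, it should emerge at 1% as the smear fades and the dimer stays. I'll also check that the 50 kDa band collapses on full reduction and is absent with a C257A construct in cells lacking native p75. For the experiment itself, I'll use 1% throughout with matched heating, and report only how the ratio differs between treated and untreated cells, since even this gel won't give absolute proportions.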